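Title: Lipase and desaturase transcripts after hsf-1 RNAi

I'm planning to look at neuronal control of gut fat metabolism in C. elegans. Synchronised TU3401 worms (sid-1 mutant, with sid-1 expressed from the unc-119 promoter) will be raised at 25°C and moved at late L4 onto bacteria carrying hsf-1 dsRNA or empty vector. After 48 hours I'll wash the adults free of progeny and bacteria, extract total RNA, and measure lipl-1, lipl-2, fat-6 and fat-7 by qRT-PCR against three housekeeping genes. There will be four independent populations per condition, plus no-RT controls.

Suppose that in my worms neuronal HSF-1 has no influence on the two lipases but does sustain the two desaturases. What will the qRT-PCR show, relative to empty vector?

Your transcripts come largely from the intestine, so the result depends on where the knockdown acts. The unc-119 promoter can have some activity outside neurons, including in the epidermis. To create a false lipase effect, though, that leak would have to deplete HSF-1 substantially there, and the depletion would have to shift whole-worm lipase levels. That is possible, but nothing here suggests both conditions hold, and the sid-1 mutation largely protects the intestine itself.

Starting at late L4 also leaves existing HSF-1 protein to decay, so depletion will probably be partial. However, neuronal SID-1 sensitises these cells to feeding RNAi, and 48 hours at 25°C is a reasonable window. I would expect a smaller effect than complete loss would give.

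Finally, fasting induces lipl-1 and lipl-2 and represses fat-7. That would matter if plates ran out of food or one group waited much longer in buffer, but brief, matched washes should contribute little.

You should therefore see fat-6 and fat-7 reduced relative to empty vector, perhaps modestly and by different amounts, with lipl-1 and lipl-2 staying near a ratio of one. Whole-worm hsf-1 mRNA may barely fall, since most tissues are spared, so that would not mean the RNAi had failed.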